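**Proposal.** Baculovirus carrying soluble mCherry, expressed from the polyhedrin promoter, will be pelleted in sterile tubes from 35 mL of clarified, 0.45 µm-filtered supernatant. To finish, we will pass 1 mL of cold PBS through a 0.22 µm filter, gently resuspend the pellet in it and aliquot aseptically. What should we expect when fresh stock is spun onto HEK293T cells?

**Review.** Readers may ask whether red cells could simply be making their own mCherry, but polyhedrin is an insect-specific promoter.

My attention went to the finishing step, because separations can rob a particle of its loosely held contents and make it seem poorly loaded. Filtering concentrated baculovirus can greatly weaken protein delivery while leaving titre nearly unchanged, probably by tearing the envelope.

For that to happen, the concentrated particles must cross the membrane. Your last filter sees only buffer. The virus itself is filtered once, while dilute, and stocks made that way deliver protein well.

Proceed as written. Provided that the cargo is packaged, expect red fluorescence within about 30 minutes, and schedule flow cytometry for the peak at 4–8 hours.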